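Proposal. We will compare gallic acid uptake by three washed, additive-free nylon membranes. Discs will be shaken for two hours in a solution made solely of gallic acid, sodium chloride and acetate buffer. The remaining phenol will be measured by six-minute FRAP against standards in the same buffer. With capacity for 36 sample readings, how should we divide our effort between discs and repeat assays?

Review. The allocation depends on whether colour tracks one solute's concentration, since replication cannot remove a bias from its companions. A fellow reactant can amplify a signal while showing little of its own. In FRAP, small thiols do this to phenols, roughly doubling gallic acid's response at twofold excess, which would make uptake look too low.

That requires a thiol in the tube, however, and neither salt, acetate nor clean nylon supplies one. Gallic acid is the only reductant in both samples and standards, so the ordinary calibration applies.

Spend the readings mainly on independent discs: six per membrane, each in its own vessel and assayed in duplicate. Stagger reagent additions to keep the six-minute timing, average each pair, and calculate uptake directly from the fall in concentration.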